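A gap of three nucleotides can defeat an RNA editor. Some editors erase a methyl mark well away from where their guide binds, so people place guides beside the mark. But one carrying only the enzyme's catalytic domain needs the mark covered, possibly because that domain binds RNA weakly.

Now consider mice. Forty seconds without crossing an infrared beam is a fair sign of sleep in lean animals. Apply it to obese ones and their extra sleep can vanish, perhaps because small movements of a wide body break the beam. Each rule makes a newcomer seem more like the original than it is.

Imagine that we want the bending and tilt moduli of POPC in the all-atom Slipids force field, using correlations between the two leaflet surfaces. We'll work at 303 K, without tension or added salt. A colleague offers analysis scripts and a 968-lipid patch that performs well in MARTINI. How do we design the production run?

The patch, like the guide spacing and the forty seconds, was approved elsewhere. Its size depends on qd, the wavevector beyond which the leaflets move separately. In DPPC, qd is about 1.1 nm⁻¹ with MARTINI but 0.82 with all-atom CHARMM36, which consequently needs nearly twice the lipids. That doesn't establish a value for Slipids POPC. It does suggest that we could overestimate our usable points and leave the moduli undetermined.

So treat the MARTINI patch as possibly too small. Pilot about 1,800 lipids, which CHARMM36 DPPC needs to approach 5% precision, and allow much longer sampling than in MARTINI. Fit qd together with both moduli. Then list the box's distinct wavevector magnitudes below 0.9qd, and build larger if you find three or fewer.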